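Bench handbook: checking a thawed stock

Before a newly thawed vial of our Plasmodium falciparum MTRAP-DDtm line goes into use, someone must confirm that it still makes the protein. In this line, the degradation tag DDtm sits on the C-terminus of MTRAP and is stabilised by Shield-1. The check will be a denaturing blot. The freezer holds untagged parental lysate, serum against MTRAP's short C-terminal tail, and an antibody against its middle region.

Most people would reach for the tail serum, but doing so could get a good stock discarded. On denaturing blots of P. falciparum, it shows native MTRAP and overlooks the DDtm fusion.

1. Grow the thawed parasites in 2 μM Shield-1 and harvest at the same stage as the parental sample, so that neither degradation nor timing explains a weak band.

2. Load both lysates side by side on duplicate blots, because the parent supplies the native size reference.

3. Probe one blot with the middle-region antibody. This decides the check, since it binds away from the tag and reveals the fusion.

4. Probe the other with the tail serum to reveal native MTRAP, which should appear in the parent. A native-sized band in the thawed stock requires a check for untagged protein or tag cleavage.

5. If no fusion appears, confirm that the middle-region antibody works before examining integration and expression, because a failed reagent also leaves a blank.

6. Release the stock when the middle-region antibody shows the native band replaced by one heavier by about the tag's mass.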